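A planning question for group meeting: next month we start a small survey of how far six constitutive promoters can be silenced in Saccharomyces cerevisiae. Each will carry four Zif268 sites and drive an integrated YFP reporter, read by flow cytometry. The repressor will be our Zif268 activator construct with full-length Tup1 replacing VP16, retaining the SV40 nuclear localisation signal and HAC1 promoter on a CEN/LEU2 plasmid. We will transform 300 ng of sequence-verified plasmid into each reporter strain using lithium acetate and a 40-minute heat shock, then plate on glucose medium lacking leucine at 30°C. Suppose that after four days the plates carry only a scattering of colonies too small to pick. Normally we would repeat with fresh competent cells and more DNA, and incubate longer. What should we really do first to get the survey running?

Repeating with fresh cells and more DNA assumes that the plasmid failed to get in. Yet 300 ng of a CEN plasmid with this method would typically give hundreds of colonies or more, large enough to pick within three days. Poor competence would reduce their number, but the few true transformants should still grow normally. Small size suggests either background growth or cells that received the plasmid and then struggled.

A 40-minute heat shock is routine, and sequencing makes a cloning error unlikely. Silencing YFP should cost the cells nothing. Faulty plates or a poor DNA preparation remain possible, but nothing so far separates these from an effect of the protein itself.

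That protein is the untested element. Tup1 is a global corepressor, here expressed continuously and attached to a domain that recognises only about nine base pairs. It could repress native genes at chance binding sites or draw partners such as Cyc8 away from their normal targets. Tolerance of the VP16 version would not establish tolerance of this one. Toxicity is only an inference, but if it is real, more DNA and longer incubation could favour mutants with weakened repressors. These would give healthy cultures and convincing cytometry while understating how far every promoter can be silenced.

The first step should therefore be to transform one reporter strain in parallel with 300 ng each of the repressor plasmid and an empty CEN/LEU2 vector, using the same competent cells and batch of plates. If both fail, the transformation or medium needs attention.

If only the repressor fails, the result should lead directly to a replacement, and the two suspected mechanisms call for different ones. Drawing away Cyc8 would be a problem with any Tup1 fusion, whereas silencing at chance sites would depend on the short Zif268 recognition sequence. Moving Tup1 onto a domain with a longer site, such as TetR with its 19-base operator, would distinguish them. Inducible expression would distinguish nothing and could bring the toxicity back during cytometry.

The outcome of that swap cannot be read from these plates, but it has been tested experimentally in yeast. TetR fused to Tup1 gives normally growing colonies and strong silencing under the HAC1 promoter, where the Zif268 version can give nothing large enough to pick. This favours off-target repression without proving it, and it has been seen in only a few constructs.

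Cloning of the TetR version should therefore begin while the control plates incubate, with the nuclear localisation signal, promoter and vector unchanged. Each of the six reporters will need four tet operators in place of its Zif268 sites, and should be compared with the same modified reporter carrying empty vector. Once the new fusion gives pickable colonies in two or three days, the survey can go ahead on that design.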